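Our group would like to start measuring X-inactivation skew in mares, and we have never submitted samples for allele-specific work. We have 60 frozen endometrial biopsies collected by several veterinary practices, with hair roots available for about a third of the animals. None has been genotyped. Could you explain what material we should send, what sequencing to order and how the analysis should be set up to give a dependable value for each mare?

I'd sequence both RNA and DNA from each biopsy, since RNA alone makes strongly skewed mares look homozygous. Keep the hair for identity checks.

1. Send 20 to 30 mg on dry ice for dual extraction, recording practice, age and cycle stage. Pilot six across practices.
2. Order stranded, 150 bp paired-end mRNA-seq at 50 million pairs, using rRNA depletion throughout if many RINs fall below 7.
3. Order 15 to 20x genomes. SNP arrays are cheaper but give fewer informative genes.
4. Align to EquCab3.0 using STAR with WASP filtering, then count heterozygous sites with ASEReadCounter.
5. Exclude pseudoautosomal and likely escape genes, keep one SNP per gene with at least 20 reads, and fit a folded beta-binomial per mare.
6. Analyse the two autosomes closest in size to the X identically, since genome-wide imbalance, perhaps from contamination, can mimic skew. Withhold a mare's value if either reaches 0.60, checking this rough cutoff against your own baseline.

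Report confidence intervals, flagging mares with under 20 genes.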